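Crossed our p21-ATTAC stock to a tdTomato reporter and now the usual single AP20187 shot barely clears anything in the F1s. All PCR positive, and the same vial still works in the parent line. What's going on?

My best bet is that the cross halved your transgene dose. If the parent stock is homozygous, every F1 is hemizygous and still PCR positive. A single shot can fail in p21-ATTAC mice with one copy, probably because they make too little caspase fusion protein. This may not hold in every lab or tissue, so confirm it in yours. The working vial largely clears the drug.

1. Check dosage first, using breeding records and copy-number qPCR or ddPCR on parent and F1 ear DNA. Make sure your routine PCR detects ATTAC itself. If copies are halved, breed back to two. Meanwhile, compare your usual shot with vehicle in F1s and parents, with three or four mice each. Stain for p21 protein at about 24 hours, counting cell types separately, since pooling can hide depletion.

2. The readout may have changed. If you now score clearance by tdTomato, red cells may not be the ones currently expressing ATTAC. A Cre-activated reporter permanently marks cells and their descendants, even after p21 falls and they stop being sensitive. Compare both lines using the original assay plus p21 staining, and look for cleaved caspase-3 about 6 to 24 hours after dosing. If those show killing, shorten the interval between labeling and treatment, or stop using tdTomato to score it.

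3. The new background may have reduced p21 induction or silenced the transgene. This moves to the top if the responding parents are also hemizygous. Measure p21 and ATTAC transcripts without AP20187, matching age, sex and any injury. Low levels of both suggest weak induction, so revisit the stimulus or timing. Normal p21 with almost no ATTAC suggests silencing, which more drug is unlikely to overcome, so backcross using proven responders.

I'd set up F1s with the parent stock now to save time. With a homozygous parent and unlinked loci, about a quarter of the pups will be ATTAC homozygous and carry tdTomato. Use these for both drug and vehicle groups. Their hemizygous littermates, given the same shot, are a direct test of dosage.

If you must use the F1s, pilot your usual dose on three consecutive days, but expression may be below the threshold for killing, so verify depletion before trusting a null result.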